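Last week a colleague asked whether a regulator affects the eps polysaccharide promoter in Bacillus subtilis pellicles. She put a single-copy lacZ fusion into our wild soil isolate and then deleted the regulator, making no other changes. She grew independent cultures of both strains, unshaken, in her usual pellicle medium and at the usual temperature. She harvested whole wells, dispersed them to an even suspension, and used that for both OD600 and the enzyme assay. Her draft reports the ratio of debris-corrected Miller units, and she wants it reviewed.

The comparison is sound, and she can report it.

A ratio like this can mislead when both strains also carry a polysaccharide synthesis deletion, introduced to make them easier to pipette. That deletion may interact with the regulator mutation, so sharing it does not guarantee that its influence cancels. Her strains, however, are the wild isolate with only the reporter and the regulator deletion added. Their matrix genes are intact, so there is no such background to account for and no further strain to build.

The rest of the work also fits the question. She measured the promoter under the conditions that produce the pellicle, collected all the cells, and estimated biomass from the same even suspension that she assayed.

She should divide mutant activity by wild-type activity, give a confidence interval based on the independent cultures, and state the absolute difference in Miller units. A ratio clearly above one indicates that the regulator lowers promoter activity, directly or indirectly. A ratio close to one, with a narrow interval, indicates no substantial transcriptional effect.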